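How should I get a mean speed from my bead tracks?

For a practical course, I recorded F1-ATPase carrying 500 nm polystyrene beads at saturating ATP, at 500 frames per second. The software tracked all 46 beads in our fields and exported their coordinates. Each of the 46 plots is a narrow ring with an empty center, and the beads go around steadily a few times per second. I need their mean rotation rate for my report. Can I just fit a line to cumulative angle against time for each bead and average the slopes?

Yes, that is the right analysis for these data.

The time to worry is when a few clear circles have been picked from a field of fuzzy blobs. Many blobs can be real rotors, and the circles may be slower than the rest. Angle tracking cannot rescue the blobs, because noise makes them appear to cross the center and turns get lost. Such data call for selecting and measuring beads by their directional power spectra.

You, however, tracked every bead, and every one gave a ring with an empty center. Nothing was discarded for its appearance, and there are no center crossings to spoil the count. Your frame rate is also ample.

Fit a center (xc, yc) to each ring and calculate θ = atan2(y − yc, x − xc) for every frame. Unwrap the angle by adding or subtracting 2π wherever it jumps by more than π. Fit a line against time in seconds, and divide the slope by 2π to get revolutions per second. Report the mean, standard deviation and bead count, along with the bead size, since the load affects speed.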